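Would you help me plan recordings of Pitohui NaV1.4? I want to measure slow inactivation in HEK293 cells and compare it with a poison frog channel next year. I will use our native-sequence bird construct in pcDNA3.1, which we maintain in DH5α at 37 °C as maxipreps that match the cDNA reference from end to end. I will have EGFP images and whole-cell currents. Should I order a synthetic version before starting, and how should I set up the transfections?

Use the construct you have. Redesigning for stability matters when a gene rearranges in E. coli even in a strain for unstable DNA at 30 °C. Poison frog NaV1.4 genes in pcDNA3.1 are known to recombine despite routine codon optimization, and maximally divergent versions solve that problem for them. Your maxipreps match the reference after ordinary growth at preparation scale, so your plasmid already passes the relevant test.

1. Keep your present strain and temperature. Digest and sequence new preparations as part of normal quality control, and transfect from a verified batch.
2. Plate healthy HEK293 cells in 35-mm wells, including some for mock transfection.
3. Start with 3 µg DNA per well, made up of 70% channel plasmid, 15% EGFP and 15% SV40 T antigen. Replace the channel plasmid with empty vector in the mock wells.
4. Inspect the fluorescence before patching. If EGFP is weak or few cells express it, troubleshoot the transfection in the ordinary way by checking cell health, density, DNA purity and the ratio of reagent to DNA.
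5. Record from isolated green cells and compare them with mock-transfected cells under the same voltage steps, so that you can distinguish the bird channel from background currents.
6. Measure slow inactivation with long conditioning pulses, followed by a brief hyperpolarization to relieve fast inactivation and then a test pulse. Normalize the peak currents and plot them against conditioning voltage, watching series resistance throughout.
7. If EGFP is bright but currents are too small, examine channel expression. Should rare codons prove to be limiting translation, routine optimization for human cells is the proper tool. Verify that new plasmid as you would any other.

Assess the frog construct separately when you make it next year. For the bird channel, skip the synthesis and transfect your current maxiprep.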